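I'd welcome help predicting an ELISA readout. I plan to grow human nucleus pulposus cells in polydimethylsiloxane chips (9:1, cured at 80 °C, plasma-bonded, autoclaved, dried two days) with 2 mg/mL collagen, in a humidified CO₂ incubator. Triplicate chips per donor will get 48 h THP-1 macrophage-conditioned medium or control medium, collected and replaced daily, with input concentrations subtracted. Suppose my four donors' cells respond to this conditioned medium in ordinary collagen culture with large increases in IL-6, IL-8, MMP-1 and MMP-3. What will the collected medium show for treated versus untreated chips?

Let's write down what we measure: secretion plus surviving input, minus the input we assume is still there. Both arms share the chip and collagen, but only the treated arm starts with macrophage proteins, so errors in that subtraction won't cancel between them.

If the silicone or gel retains some incoming protein, we subtract too much, while evaporation pushes us the other way. Humidification and daily replacement should limit evaporation. Silicone readily absorbs small hydrophobic molecules, but proteins mainly adsorb to its surface, which the medium's proteins soon coat. Say we lose a rough 20% of the input. To erase the response, that input would have to be about five times the extra amount our cells secrete. With large responses and many cells per microlitre, that is unlikely in general. IL-8 comes closest, because THP-1 macrophages can make a great deal of it. Collagen can also retain some MMP-1, but that should trim its signal without reversing the difference.

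Next we ask whether the chip itself changes the cells. To hide the response, it would have to disable them or drive the controls close to maximal secretion. Cured, autoclaved silicone is generally well tolerated and permeable to gas, the cells still sit in collagen, and they are fed daily. Nucleus pulposus cells also naturally tolerate a sparse nutrient supply. We might shift the baseline a little, but we have no reason to expect either extreme.

So we should see clearly more IL-6, IL-8, MMP-1 and MMP-3 from treated chips than from untreated chips, even after subtraction, with the size varying by donor. The fold changes needn't match ordinary culture exactly. If input IL-8 proves high relative to output, running conditioned medium through a cell-free collagen chip will give us a better value to subtract.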